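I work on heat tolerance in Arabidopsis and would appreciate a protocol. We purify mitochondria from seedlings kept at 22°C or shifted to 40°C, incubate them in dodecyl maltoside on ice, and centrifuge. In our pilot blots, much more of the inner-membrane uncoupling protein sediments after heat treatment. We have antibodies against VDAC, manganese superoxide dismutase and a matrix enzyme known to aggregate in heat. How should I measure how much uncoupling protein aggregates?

Measure each extract both with and without sonication before the spin. Detergent alone can leave a membrane protein in material that is easily dispersed, so your pilot may overstate aggregation. This comparison could reverse your conclusion, whereas repeating the pilot would preserve the ambiguity.

1. Bring both mitochondrial preparations to about 1 mg/mL protein in buffered saline with protease inhibitors and 1.5% dodecyl maltoside. Leave them on ice for 30 minutes.
2. Set aside an input sample and divide each extract equally. Give one tube eight 5-second pulses on ice, avoiding warmth and foam. Do this while the sample is in detergent, because sonicating the final pellet in urea comes too late to affect the separation.
3. Centrifuge all tubes together at 20,000 × g for 15 minutes at 4°C and collect the supernatants.
4. Rinse each pellet twice with PBS. Restore its original volume with buffered 8 M urea and 1% SDS, and shake vigorously for an hour.
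5. Blot equal volumes and compute pellet/(pellet + supernatant). Confirm that the two fractions account for the input, and report total uncoupling protein separately.

Let your antibodies guide the power setting. VDAC and superoxide dismutase should be extracted, provided heat leaves them unaffected, while your aggregating enzyme should stay in the heated pellets. If unsure, add pulses until the target's insoluble share plateaus with those controls intact. The evidence for this approach is narrow, so these checks matter in plants.

A heat-induced excess that persists after sonication supports aggregation. If it is released while the matrix enzyme stays behind, call it detergent-insoluble but sonication-sensitive. That would not establish normal folding, since loose aggregates and incompletely extracted membranes can both behave this way. Present both measurements, because weak assemblies may matter to heat tolerance.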